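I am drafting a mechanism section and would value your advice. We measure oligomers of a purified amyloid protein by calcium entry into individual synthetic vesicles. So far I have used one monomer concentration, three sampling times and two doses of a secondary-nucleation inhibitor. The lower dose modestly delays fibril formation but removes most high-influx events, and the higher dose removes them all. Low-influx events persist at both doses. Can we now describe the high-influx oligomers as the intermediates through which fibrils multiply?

Please hold that claim. The activity falls more sharply than the modest delay would suggest, which raises the possibility that your inhibitor neutralises finished oligomers. They could come from primary nucleation, with the persistent low-influx species being secondary. For now, state only that their activity was abolished and their pathway remains undetermined.

Begin by expanding to several monomer concentrations, with dense sampling from the early lag through the plateau. Use each reaction's own half-time for inhibitor comparisons.

Resolve the populations before interpreting them. Choose samples dominated by each, normalise their histograms to obtain A and B, and fit the rest with H(n,t) = a(t)A(n) + b(t)B(n). This gives event counts a and b from the distribution of ions per event, n. Look for systematic residuals, and make sure the shapes are unchanged at dilutions where 10–20% of vesicles respond.

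Spend most of your effort on the following three tests.

1. Establish whether high-influx events precede fibril growth. Globally fit dO/dt = k₁m^p + k₂m^q·M − k₃O, with oligomer abundance O, reaction orders p and q, and free monomer m and fibril mass M constrained by your fibril curves. Early events that the k₂ term cannot explain favour primary formation.

2. Seed at around 2%, verifying that most of the lag goes. Your proposed mechanism predicts plentiful high-influx events, whereas a primary origin predicts few.

3. Use a second, chemically distinct inhibitor of secondary nucleation. Selective loss of low-influx events would identify those as the likely secondary product.

Finish by adding your current inhibitor to aggregates that already contain both populations and quantifying each. A drop demonstrates action after formation, without proving that anything binds or dissolves.

If everything indicates a primary origin while your fibrils arise mainly by secondary nucleation, these oligomers probably contribute little to fibril formation. Evidence beyond recombinant Aβ42 is thin, so base the section on your own tests.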